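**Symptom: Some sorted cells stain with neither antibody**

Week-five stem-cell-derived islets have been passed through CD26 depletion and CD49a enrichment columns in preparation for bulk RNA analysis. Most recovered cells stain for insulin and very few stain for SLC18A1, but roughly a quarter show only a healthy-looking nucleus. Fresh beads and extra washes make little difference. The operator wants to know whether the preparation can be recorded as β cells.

Stain a fresh, sparsely plated aliquot for insulin and somatostatin, with DAPI. These columns can retain δ cells, which your current panel leaves blank and whose transcripts would be attributed to β cells. This does not happen in every lab, so confirm it by counting.

Among several hundred nuclei, record the insulin-only percentage as β purity and the somatostatin-only percentage as δ carryover, keeping double-positive cells apart. If δ cells are plentiful, record the preparation as "β-enriched with δ cells." If many cells remain unstained, test for glucagon next.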